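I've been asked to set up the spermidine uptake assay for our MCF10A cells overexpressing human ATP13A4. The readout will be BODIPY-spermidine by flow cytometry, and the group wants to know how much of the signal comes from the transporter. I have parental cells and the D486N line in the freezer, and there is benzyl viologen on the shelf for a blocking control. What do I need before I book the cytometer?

First I need to order a different blocker. Benzyl viologen lowers native uptake in MCF7 cells, but at 1 mM for 90 minutes it makes no detectable dent in these overexpressers, where active ATP13A4 raises uptake at least tenfold. If I trusted it, I'd conclude that the transporter does almost nothing.

So I'll get MGBG, the spermidine analog methylglyoxal bis(guanylhydrazone). My schedule is 10 µM for 30 minutes, then 1 µM BODIPY-spermidine for 2 hours, then the cytometer.

Can I call the drop with MGBG the transporter's share? No, because I can't count on a full block. That number has to come from wild type minus the inactive D486N mutant. I'll thaw both control lines and run all three with and without drug. The low parental signal shouldn't visibly move.

MGBG also inhibits polyamine synthesis, and over 24 hours it hurts overexpressers more, which rules out dosing the night before. I'll treat on the morning of the run, add a viability stain, and book enough time for six conditions with replicates.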